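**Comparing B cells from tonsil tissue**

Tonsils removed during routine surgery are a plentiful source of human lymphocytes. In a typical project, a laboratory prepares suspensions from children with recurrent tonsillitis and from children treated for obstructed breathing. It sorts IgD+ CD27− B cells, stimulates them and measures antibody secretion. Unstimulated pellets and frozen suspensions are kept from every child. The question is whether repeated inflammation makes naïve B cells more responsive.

Memory cells generally become antibody secretors more readily than naïve cells do, and some can fall within a naïve gate. Unequal numbers of them could therefore produce the whole effect. Repeating the original stain cannot expose them, because that stain admitted them.

The size of the problem is unsettled even in blood. Computational gating of sequencing-based protein measurements (CITE-seq) can admit roughly three memory cells in ten, while fluorescence sorts appear far cleaner, for unknown reasons. Findings vary among laboratories and may not transfer to tonsil, so test the material directly.

1. Sort with CD19, IgD, IgM, CD27 and CD38, excluding germinal centre cells and plasmablasts. Count the mixed, memory-rich IgD− CD27− population separately, and report all gate definitions.
2. Sequence receptors from each child's unstimulated fraction. This is the decisive step.
3. Record the isotype and mutation count of each sequence. Expect essentially unmutated IgM/IgD. Heavily mutated IgM suggests unswitched memory, but a couple of changes do not establish it. Remember that plasmablasts contribute disproportionately to bulk reads.
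4. Compare the memory-like share between the surgical groups. If both are clean, retain the ordinary sort.
5. If contamination is demonstrated, consider plotting CD20 against CD24, then CD21 against CD24. Draw polygons around the dense CD20-low/mid, CD24-low/mid, CD21-mid population, since single thresholds cannot isolate intermediate staining. These settings have only computational support, from blood, where they remove about a third of contaminants.
6. Pilot the yield in both groups. Tighter gates discard many cells, including CD21-low populations of possible interest.
7. Check the receptors again, because refinement can leave the group imbalance intact. If it persists, analyse secretion with and without adjustment for contamination, or confirm the finding in single cells, before attributing it to naïve cells themselves.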